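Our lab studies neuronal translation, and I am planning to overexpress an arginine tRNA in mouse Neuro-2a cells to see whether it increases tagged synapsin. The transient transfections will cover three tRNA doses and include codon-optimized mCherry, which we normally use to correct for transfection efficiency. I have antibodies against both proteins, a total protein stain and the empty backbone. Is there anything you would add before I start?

Add a test of mCherry without synapsin. Transfect it with your top tRNA dose or the same mass of empty backbone, repeat this independently, and compare mCherry per total protein. If the two conditions differ reproducibly, you cannot assume that it is a neutral correction.

My reason comes from transiently transfected HEK293 cells, where tRNA-Thr(UGU) increases output from codon-optimized GFP that has scarcely any matching codons. Optimization is thus no proof that a reporter will stay put. The similarly scarce tRNA-Pro(AGG) does not raise GFP there, so the effect is not universal, and I cannot predict it for your tRNA, reporter and cells. If mCherry did rise, your usual correction would understate a synapsin increase by that same factor.

For now, quantify synapsin and mCherry separately against the stain, each as a fold change over its backbone control. Average several independent transfections, as the stain does not measure delivery. If mCherry proves steady with the tRNA, and also when synapsin is added, return to your normal correction.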